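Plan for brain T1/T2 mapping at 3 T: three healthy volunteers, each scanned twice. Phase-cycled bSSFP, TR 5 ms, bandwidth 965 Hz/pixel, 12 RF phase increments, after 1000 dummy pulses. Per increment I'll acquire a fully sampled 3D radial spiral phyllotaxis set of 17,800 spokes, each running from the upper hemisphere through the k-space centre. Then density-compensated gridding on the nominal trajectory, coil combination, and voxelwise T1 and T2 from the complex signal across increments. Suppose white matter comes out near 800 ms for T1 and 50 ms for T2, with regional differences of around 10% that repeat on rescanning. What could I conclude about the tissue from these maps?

I'll follow what each step does besides its intended job. The dummy pulses last five seconds, enough to settle white matter. The RF train also saturates macromolecular protons, while myelin water and tissue frequency shifts make the phase-cycle profile asymmetric. A single-pool fit therefore gives apparent relaxation times, often shorter than reference values, so 800 and 50 ms are plausible without proving accuracy.

The readout gradients also produce delays and eddy currents, shifting each spoke and adding a phase that depends on its direction. My readout lasts about a millisecond, so a delay of a microsecond or two means roughly a few tenths of a k-space sample. Opposed spokes would largely cancel the phase error, but mine all start in one hemisphere. The error therefore stays coherent, with a mismatch around the equator, and gridding on the nominal trajectory turns it into shading and displaced signal.

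Would the fit absorb that? A constant complex scaling of each voxel would be harmless, as would coil weights held fixed across increments. However, displaced signal comes from fat, CSF and tissue at other off-resonance frequencies, each with its own phase-cycle profile. Adding it changes the shape that I am fitting. Fat and CSF are much brighter than white matter in bSSFP, so leakage of a few percent could plausibly shift the estimates by roughly 10%. The same trajectory would reproduce that error on rescanning, and similarly across volunteers.

I could conclude that the maps are repeatable, but I could not attribute the regional differences to tissue. Real variation of that size exists, but it is likely to be mixed here with trajectory artefact. I would use a pole-to-pole ordering or opposed spokes, correct the gradient delays, and compare both versions in a uniform phantom and against Cartesian bSSFP in a volunteer. Only differences that survive would count as variation in the tissue's apparent T1 and T2.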